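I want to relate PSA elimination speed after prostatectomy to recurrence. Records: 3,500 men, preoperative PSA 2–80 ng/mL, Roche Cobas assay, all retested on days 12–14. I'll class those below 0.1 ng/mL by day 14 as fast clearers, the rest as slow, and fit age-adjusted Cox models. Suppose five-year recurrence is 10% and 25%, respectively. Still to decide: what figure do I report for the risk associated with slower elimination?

Report no figure for slower elimination from this grouping. The recurrence rates give a crude risk ratio of 2.5, or a hazard ratio of roughly 2.7, but that describes PSA still being at least 0.1 ng/mL at two weeks.

Total PSA has a half-life of roughly 2.5 to 3 days, so by day 14 it falls about 25- to 50-fold. At that ordinary rate, only men starting below roughly 2.5 to 5 ng/mL will get under 0.1. A man starting at 20 will still be at about 0.4 to 0.8, and one starting at 80 needs around four weeks. The groups will therefore largely separate low from high preoperative PSA. That already predicts recurrence and could produce 10% versus 25% with identical elimination in everyone. Adjusting for age does not remove it.

Instead, calculate each man's apparent half-life as days since surgery multiplied by ln 2, divided by ln(preoperative PSA/postoperative PSA). Treat results below the reporting limit as censored. Model recurrence from the retest date, adjusting for log preoperative PSA, grade, stage, margins and age.

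Even then, two measurements cannot separate slow removal from continued secretion by residual tissue. That requires serial early samples. With these records, the defensible result is the adjusted association between recurrence and a smaller than expected PSA fall, which may be much weaker than 2.5.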